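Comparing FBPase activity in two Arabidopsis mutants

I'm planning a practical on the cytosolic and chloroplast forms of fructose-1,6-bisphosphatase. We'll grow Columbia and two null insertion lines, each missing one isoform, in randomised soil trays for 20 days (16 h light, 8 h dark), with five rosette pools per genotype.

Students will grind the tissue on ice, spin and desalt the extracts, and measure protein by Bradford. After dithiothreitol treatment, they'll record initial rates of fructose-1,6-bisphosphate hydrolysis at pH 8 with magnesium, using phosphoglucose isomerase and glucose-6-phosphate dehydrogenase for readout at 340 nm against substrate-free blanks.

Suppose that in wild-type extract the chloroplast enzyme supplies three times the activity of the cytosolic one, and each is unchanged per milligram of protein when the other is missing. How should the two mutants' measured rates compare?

The coupled assay converts each fructose-6-phosphate released into one NADPH, so with NADP⁺ and the coupling enzymes in excess, the blank-corrected slope at 340 nm reports the summed activity of both isoforms. Grinding breaks the chloroplasts, putting both soluble enzymes in the supernatant.

The chloroplast enzyme loses activity when its regulatory cysteines oxidise, which could make it under-read in an extract. Here, dithiothreitol reduces that disulfide, and pH 8 with magnesium resembles the illuminated stroma. The cytosolic enzyme also works under these conditions, and desalting removes its inhibitors, AMP and fructose-2,6-bisphosphate. Each mutant therefore reports the activity of the isoform it retains.

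Per milligram of protein, the line lacking the cytosolic enzyme should give about 75% of the Columbia rate, and the line lacking the chloroplast enzyme about 25%. The cytosolic mutant's rate should thus be about three times the chloroplast mutant's, and the two should add up to roughly the wild-type value.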